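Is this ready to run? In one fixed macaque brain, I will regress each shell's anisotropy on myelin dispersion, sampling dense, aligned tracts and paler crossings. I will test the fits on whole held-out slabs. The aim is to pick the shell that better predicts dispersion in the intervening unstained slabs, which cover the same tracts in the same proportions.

**Best answer.** Leakage between neighbouring voxels is the standard objection, but holding out whole slabs largely deals with it.

More interestingly, your predictor has a travelling companion, and a simple regression absorbs the effects of both. Dispersed white matter tends to have less myelin, so its slopes include a density effect. If you used them to identify a biophysical parameter, a small shift in the spherical mean could make you confidently report extra-axonal space replacing axons.

That error requires an attribution, however, and you only want a prediction in similar tissue from the same brain. Whatever density contributes in the stained slabs, it should also contribute between them. Run the regressions as planned, and choose the shell with the lower held-out error in predicted dispersion.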